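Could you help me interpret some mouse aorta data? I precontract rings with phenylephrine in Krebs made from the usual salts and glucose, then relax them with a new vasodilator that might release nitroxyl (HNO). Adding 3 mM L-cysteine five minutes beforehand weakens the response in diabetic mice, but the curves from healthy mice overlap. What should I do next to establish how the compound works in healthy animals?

Repeat with about 26 µM EDTA throughout, testing your compound and the HNO donor Angeli's salt, with and without cysteine, in both groups. Without a chelator, even freshly added 3 mM cysteine can miss Angeli's salt in healthy rat mesenteric arteries, and EDTA restores inhibition. Mice may differ, so this control must work in each group. Your overlap is inconclusive, whatever the diabetic rings did. Count either a rightward shift or a lower maximum as inhibition. Inhibition of both agents supports HNO involvement without proving it, while inhibition of neither means the assay failed.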